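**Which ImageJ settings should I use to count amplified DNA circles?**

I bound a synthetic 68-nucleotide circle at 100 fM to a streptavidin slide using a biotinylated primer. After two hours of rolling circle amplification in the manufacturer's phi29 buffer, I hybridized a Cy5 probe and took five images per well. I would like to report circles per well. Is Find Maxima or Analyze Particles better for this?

**Best answer**

Neither will give a dependable count until you change the reaction. Products grown on streptavidin glass in plain buffer lie spread out, with weak signal and several peaks each. A strict threshold discards real products, while a permissive one can turn a single product into several.

Run a fresh slide with 15% PEG 4000 in the amplification mix. Combine 27.75 µl water, 15 µl 50% PEG 4000, 5 µl 10× buffer, 1.25 µl 10 mM dNTPs and 1 µl phi29 at 10 U/µl. Keep it sealed and humid at 37 °C for two hours, wash twice and stain as before. You should get compact, bright dots, close to one for every bound circle, which either tool can handle. Someone may suggest compaction oligos, but expect many fewer dots from those.

Multiply your average count per image by the ratio of well area to image area. The best PEG level is only established for one kind of slide, so try 0, 10, 15 and 20% on yours and judge by number, brightness and roundness.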